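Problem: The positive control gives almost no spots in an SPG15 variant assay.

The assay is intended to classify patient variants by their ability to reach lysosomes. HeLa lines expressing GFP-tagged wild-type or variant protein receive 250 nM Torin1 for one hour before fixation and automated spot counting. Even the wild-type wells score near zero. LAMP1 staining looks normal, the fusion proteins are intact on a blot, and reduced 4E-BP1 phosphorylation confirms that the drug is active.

The usual approach is to use Torin1 as a convenient substitute for starvation, but it moves this protein in the opposite direction. Starvation frees lysosomes of mTORC1 and recruits AP-5/SPG11/SPG15. Torin1 holds mTORC1 on lysosomes and pushes the complex below its fed level within an hour. Your wild type is probably behaving normally, and switching to rapamycin will cause the same loss.

Replace the drug with one hour of starvation. Before scoring variants, run wild-type cells with vehicle, starvation and Torin1, staining for mTOR and LAMP1. Confirm that mTOR disperses with starvation and stays punctate with the drug. Phosphorylation blots cannot separate these states.

Amplify faint signal with an anti-GFP antibody. Define the assay floor with an hour of 100 nM wortmannin, which depletes the PI3P that the complex needs. Apply one spot threshold throughout, keep cells with zero spots, and divide each treated mean by its replicate's vehicle mean.

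Exclusion by trapped mTORC1 is a plausible but unproven explanation. The fix does not depend on it.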